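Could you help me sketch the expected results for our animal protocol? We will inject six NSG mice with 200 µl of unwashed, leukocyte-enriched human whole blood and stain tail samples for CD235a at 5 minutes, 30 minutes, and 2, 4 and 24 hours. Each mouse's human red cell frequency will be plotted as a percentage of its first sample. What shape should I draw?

Draw a curve that starts at 100%, climbs above it over 2–4 hours, and ends near zero at 24 hours. Leave out any opening dip. Human cells are already partly sequestered by 5 minutes, so your first sample sits in the trough. With this product they then appear to return, lifting later values above that reference.

Commit to the direction only, because the height varies and the evidence comes from one laboratory. To see the dip itself, run a pilot with closely spaced bleeds beginning 1 minute after injection.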